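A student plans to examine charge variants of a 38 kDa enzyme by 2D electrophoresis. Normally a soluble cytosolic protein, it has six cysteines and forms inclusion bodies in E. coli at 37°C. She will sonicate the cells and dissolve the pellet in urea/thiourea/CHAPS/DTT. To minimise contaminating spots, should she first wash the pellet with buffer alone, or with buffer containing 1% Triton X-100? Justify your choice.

Model answer: Applying detergent to an aggregate before dissolving it raises the question of whether that aggregate is embedded in a membrane. Those that are can grow when the lipid is removed, probably because their transmembrane segments adhere to each other. Triton-washed aggregates of membrane-anchored proteins from yeast can thus resist this very buffer and be discarded with the final pellet.

That route to loss requires a membrane anchor, and a soluble cytosolic enzyme has none. The membrane fragments in this pellet are simply contaminants, which Triton helps to remove and plain buffer largely leaves behind.

She should therefore use the standard inclusion body wash. She can resuspend the pellet in 1% Triton, spin, repeat, rinse in buffer, and dissolve it in the complete reducing mixture as planned.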